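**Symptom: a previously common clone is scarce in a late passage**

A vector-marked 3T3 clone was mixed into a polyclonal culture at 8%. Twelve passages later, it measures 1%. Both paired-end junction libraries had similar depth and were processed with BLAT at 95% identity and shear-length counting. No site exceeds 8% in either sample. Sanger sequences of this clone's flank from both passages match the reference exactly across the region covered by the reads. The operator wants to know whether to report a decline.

**Possible cause.** An identity cutoff can erase a real clone when its flanking DNA differs from the reference. Its reads all carry the same differences and fail together. In such cases, the remedy is to filter on mapping quality and junction integrity and to test the settings on known clones.

**Assessment.** This flank matches the reference at both passages, so there is no shared mismatch to push its reads below 95%. Ordinary sequencing errors remove scattered reads and would not single out this clone. The site was also readily mapped in the first sample with the same settings.

Shear lengths become limiting for dominant clones. This clone lies in the range of about 1–10%, where fragment counting performs well, and no large clone is distorting the denominator.

**Action.** Keep the existing pipeline. Divide the site's distinct fragment lengths by the total across sites at each passage, and report a decline from about 8% to about 1%, with the underlying counts and the usual sampling uncertainty. There is no reason to realign the reads or rebuild the libraries.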